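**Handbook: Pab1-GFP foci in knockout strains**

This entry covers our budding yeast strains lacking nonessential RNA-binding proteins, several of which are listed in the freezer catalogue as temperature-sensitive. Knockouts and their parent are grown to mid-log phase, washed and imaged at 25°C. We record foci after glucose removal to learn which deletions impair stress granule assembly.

Granule counts after glucose removal can be lowered by prior heating, such as an hour at 37°C to inactivate a protein. These knockouts already lack their proteins and stay at 25°C, so follow the standard assay.

1. Wash cells into medium with or without glucose, because fed cells establish the background.
2. Image after 10 minutes, because granules can later disperse.
3. Score coded images from three independent cultures to limit bias and reveal variation.
4. Subtract fed from starved percentages of cells with foci. A reproducible shortfall against the parent indicates impaired assembly.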